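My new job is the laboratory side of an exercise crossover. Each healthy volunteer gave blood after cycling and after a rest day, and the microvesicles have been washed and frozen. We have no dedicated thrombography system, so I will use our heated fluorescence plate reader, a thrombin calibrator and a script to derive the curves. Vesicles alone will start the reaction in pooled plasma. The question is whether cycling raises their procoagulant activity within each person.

Changing the reader doesn't change the plasma. These vesicles will be a faint stimulus, and tissue factor pathway inhibitor (TFPI) will hold them back even if I skip corn trypsin inhibitor and phospholipid, as I intend to. Resting samples may well be still making thrombin when the read ends. My script could then neither finish the area nor correct the peak for alpha-2-macroglobulin. Pairing won't rescue me, since one bad curve spoils that person's difference.

So I need inhibitory anti-human TFPI antibodies. I'll preincubate the pool with them at 37°C for 15 minutes, calibrator plasma included, and titrate from 100 µg/mL on resting samples and buffer.

I also need a silent background, so I'll order low-contact-activation citrate tubes for the pool, probably Sarstedt Monovette 0.106 M, and discard each first tube.

Support for the tubes is indirect, and I haven't validated any of this on our reader. My first plate must show treated blanks flat for 90 minutes and resting curves back at baseline. Then I'll compare paired peaks, keeping each person's samples on one plate.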